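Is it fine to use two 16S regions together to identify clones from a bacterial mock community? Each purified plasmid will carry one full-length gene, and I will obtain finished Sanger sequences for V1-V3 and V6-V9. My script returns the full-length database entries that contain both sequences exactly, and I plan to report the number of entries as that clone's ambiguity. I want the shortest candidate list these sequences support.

Yes, use both together. Your script's list cannot be longer than the list from either region alone.

Adding a second region does worsen resolution for some species when a mixed community is reconstructed by fitting read counts. That kind of software distributes abundance among references, and it redistributes the weights when another region is included. A species can then finish with more effective candidates than its better region gave it.

Your script requires an exact match to both sequences and fits no abundances. Call the entries containing your V1-V3 sequence A, and those containing your V6-V9 sequence B. The output is the intersection of A and B. Every entry in it belongs to both sets, so its size is at most that of the smaller set. The second region either removes candidates or leaves the list unchanged, whichever region happens to be more informative for that clone.

Run the script once per plasmid with both sequences, and report the matching entries and their count as you planned.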